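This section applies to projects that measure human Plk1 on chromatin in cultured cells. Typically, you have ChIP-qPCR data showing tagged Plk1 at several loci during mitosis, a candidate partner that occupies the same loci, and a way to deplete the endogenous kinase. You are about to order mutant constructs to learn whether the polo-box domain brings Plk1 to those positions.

Order a peptide-binding cleft mutant that includes the conserved tryptophan, W414, as well as the usual phosphate pincer mutant, H538A/K540M. In yeast Cdc5, pincer changes alone leave half or more of the signal at cohesin sites, while cleft disruption removes nearly all of it. The pincer may suffice for your partner, so compare both in cells.

1. Deplete endogenous Plk1 only for the experiment, because a strong docking mutant may not support growth.
2. Harvest all lines at the same mitotic stage and blot for the tag, since unequal expression can mimic a recruitment defect.
3. Include untagged cells to remove background. From ChIP/input values, compute (mutant − untagged)/(wild type − untagged) for each locus.
4. Read the cleft mutant before proposing another pathway. Signal that survives only in the pincer mutant may just reflect incomplete inactivation.
5. Change the partner's candidate priming serines and threonines to alanine in groups, including those outside Cdk motifs. This separate test matters because cleft substitutions could disturb folding.
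6. Verify that the altered partner remains on chromatin, because its absence would also remove Plk1.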